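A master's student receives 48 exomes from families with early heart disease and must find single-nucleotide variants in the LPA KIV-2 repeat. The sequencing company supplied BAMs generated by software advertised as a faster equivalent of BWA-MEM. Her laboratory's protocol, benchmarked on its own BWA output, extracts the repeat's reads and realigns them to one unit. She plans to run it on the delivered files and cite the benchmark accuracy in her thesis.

**What would a hasty analysis get wrong?** It could report false variants and miss real ones while claiming an accuracy never established for these alignments.

**Why does realignment not protect her?** The company's mapping already determined which reads get extracted. Missing reads stay missing, and neighboring kringles' reads stay included.

**What should she do?** She should group each entire BAM by name, convert it to paired FASTQ, and remap genome-wide with the validated aligner, version, options and reference before extracting. Only matching calls from a subset processed both ways would justify skipping this.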